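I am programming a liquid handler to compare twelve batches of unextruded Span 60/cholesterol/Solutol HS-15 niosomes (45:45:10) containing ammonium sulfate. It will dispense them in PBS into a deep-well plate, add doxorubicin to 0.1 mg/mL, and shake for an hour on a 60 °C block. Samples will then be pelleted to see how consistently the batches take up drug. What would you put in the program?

Turn the block's heater off and supply the vesicles in 0.1 M Tris, pH 9. Hot PBS leaves these niosomes with about a fifth of the drug, while the two changes together give over half. Even in Tris, heating costs about half the entrapment, likely by letting the gradient leak away.

Unheated Tris reads about twice as high as unheated PBS, but much of that uptake needs no gradient and could be binding or precipitation, so allocate wells to no-gradient vesicles and to drug alone. Set the incubation to 60 minutes at room temperature.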